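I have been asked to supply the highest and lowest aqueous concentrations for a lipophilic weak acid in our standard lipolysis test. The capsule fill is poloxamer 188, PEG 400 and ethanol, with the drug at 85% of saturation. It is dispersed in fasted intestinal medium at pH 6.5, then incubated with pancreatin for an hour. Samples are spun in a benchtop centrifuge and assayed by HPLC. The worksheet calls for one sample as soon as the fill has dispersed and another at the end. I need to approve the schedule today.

Is there a reason to expect the lowest value in the middle of this run? That can happen with medium-chain self-emulsifying formulations loaded near saturation. In the first minutes of digestion, drug moves into a dense oil and some precipitate, then partly returns to the aqueous phase. For those, I would sample just before adding enzyme and about 5 minutes afterwards, because the endpoint could miss the minimum.

This fill, however, is poloxamer, PEG and ethanol. It contains no glycerides or ester surfactants, so it gives lipase nothing to digest. It cannot release the burst of digestion products associated with that temporary dip. What I expect here is ordinary precipitation as the solvents are diluted, with the concentration holding steady or falling over time.

The worksheet is therefore fine. I will take the high sample once the fill has dispersed and the low sample at 60 minutes. I will spin both identically, assay uncentrifuged portions for total drug, and allow for the added volumes as usual. I am approving the schedule as written.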